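In some cultured fly cells, two clock proteins take hours to reach the nucleus. The wait looks like biological timekeeping, but part of it probably reflects a transport factor that is scarce in that particular subline.

The yeast X-33, sold as wild type, inherited a faulty enzyme for making histidine. Without that amino acid it grows slowly, so its growth rate understates what the species can do. In both cases, a trait of one familiar stock passes for general biology.

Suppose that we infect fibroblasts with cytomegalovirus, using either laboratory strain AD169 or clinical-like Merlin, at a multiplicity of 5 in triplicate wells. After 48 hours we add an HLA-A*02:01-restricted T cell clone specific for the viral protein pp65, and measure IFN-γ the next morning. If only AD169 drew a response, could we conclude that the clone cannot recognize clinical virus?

The expected response comes from one long-established stock. Such stocks accumulate peculiarities, which then get built into our idea of normal.

| Stock | Peculiarity | Mistaken for |
|---|---|---|
| Fly subline | Probably scarce transport factor | Clock timing |
| X-33 | Weak enzyme | Maximum growth |
| AD169 | Abundant pp65 | Typical presentation |

Unlike the other two, AD169 has a surplus. This probably lets pp65 be displayed before viral evasion takes hold, setting a standard that could make us reject a useful clone.

Do not extrapolate from AD169. With clinical-like TB40-BAC4, this response can be at background when T cells arrive at 48 hours, despite IFN-γ pretreatment and the absence of the evasion proteins US2, US3 and US6. For Merlin that is only a suspicion: laboratories' results are mixed, and highly active pp65-specific cells can respond to it.

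Before judging the clone, include uninfected and peptide-loaded fibroblasts from the same line, and confirm infection by staining for viral IE-1. Then use one Merlin stock to vary addition time, dose and effectors separately, including T cells present from infection onward.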